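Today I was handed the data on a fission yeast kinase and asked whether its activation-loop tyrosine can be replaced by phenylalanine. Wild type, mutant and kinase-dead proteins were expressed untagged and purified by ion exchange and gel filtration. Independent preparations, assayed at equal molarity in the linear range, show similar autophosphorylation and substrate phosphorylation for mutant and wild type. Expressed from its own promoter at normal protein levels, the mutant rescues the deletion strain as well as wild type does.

Calling this result provisional and ordering more constructs would undersell good evidence. I would worry if the verdict rested on one fusion, because a mutant can be active with MBP and nearly inactive with GST while wild type tolerates both. These proteins never carried a tag, however, and the rescue agrees with the biochemistry.

I will do the ordinary calculation, (mutant rate − kinase-dead rate) / (wild-type rate − kinase-dead rate), for both readouts and give the spread across preparations. Then I will report that phenylalanine is tolerated under the conditions tested.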